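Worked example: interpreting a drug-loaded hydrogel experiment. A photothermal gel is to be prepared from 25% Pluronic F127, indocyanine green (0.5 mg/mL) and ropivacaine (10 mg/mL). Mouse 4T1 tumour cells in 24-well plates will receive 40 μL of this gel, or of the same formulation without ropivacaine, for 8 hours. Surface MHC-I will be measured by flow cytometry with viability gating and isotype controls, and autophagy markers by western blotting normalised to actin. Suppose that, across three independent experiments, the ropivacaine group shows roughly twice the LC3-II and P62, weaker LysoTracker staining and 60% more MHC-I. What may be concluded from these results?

Ropivacaine in this gel raises surface MHC-I and most likely impairs autophagic degradation. Higher LC3-II alone could mean more autophagosome formation, but accumulation of the cargo protein P62, together with weaker LysoTracker staining, points to poor clearance by less acidic lysosomes. This fits ropivacaine being a lipophilic weak base.

Might indocyanine green be responsible? Both groups receive the same amount, and no laser is applied to drive heating or appreciable photochemical damage, so the dye does not account for the difference.

Reduced lysosomal breakdown of MHC-I is a plausible link between the findings, although these measurements do not establish that the autophagy block causes the 60% increase.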